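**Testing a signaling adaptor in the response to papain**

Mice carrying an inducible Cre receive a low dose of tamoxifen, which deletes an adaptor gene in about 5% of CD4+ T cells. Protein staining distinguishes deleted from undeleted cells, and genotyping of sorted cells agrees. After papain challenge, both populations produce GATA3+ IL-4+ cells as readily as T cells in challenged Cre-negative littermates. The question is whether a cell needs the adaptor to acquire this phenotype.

Th2 differentiation feeds on IL-4 from the responding cells themselves. When most of them lose a required gene, the intact minority can fail too, and a mixed marrow chimera is needed to expose the intrinsic defect. Here, however, about 95% retain the gene and respond normally, so the inducing signal is available. Use them as internal controls in the ordinary way. Compare GATA3+ IL-4+ frequencies with a test paired by mouse, and report the difference with its confidence interval. A narrow interval around zero supports the adaptor being intrinsically dispensable for this response.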